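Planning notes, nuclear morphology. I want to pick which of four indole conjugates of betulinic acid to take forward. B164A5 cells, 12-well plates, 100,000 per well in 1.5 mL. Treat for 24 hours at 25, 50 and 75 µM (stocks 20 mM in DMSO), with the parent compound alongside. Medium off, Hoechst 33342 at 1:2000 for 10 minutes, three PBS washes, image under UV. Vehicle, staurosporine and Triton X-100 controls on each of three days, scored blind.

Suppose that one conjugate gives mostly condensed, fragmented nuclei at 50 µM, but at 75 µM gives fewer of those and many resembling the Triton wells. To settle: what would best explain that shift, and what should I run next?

Let's follow a cell through the 75 µM well. It meets about 0.4% DMSO, which it should tolerate, and a very lipophilic triterpene that enters its membranes. At 50 µM it apparently keeps enough ATP and membrane integrity to spend hours activating caspases and packaging its chromatin. With a heavier load, its mitochondria or plasma membrane may fail first, leaving an unfragmented nucleus like those in Triton.

Could it instead have undergone apoptosis early and become leaky while waiting for hour 24? Some cells will, but a nucleus that has fragmented does not reassemble. Secondary necrosis generally leaves condensed pieces or faded remnants, so it is a weaker explanation for many whole, Triton-like nuclei.

Next we remove the medium and wash three times. A rounded apoptotic cell is barely attached and may well leave here. That could substantially lower the apoptotic count and enrich whatever stays stuck. However, washing cannot create the Triton-like population, and the vehicle wells show whether handling alone injures cells. To explain the whole shift, those nuclei would have to be about as numerous per field at 50 µM, so we should compare absolute counts.

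The best explanation is therefore a shift from apoptosis towards primary necrotic death at 75 µM, although Hoechst alone cannot establish membrane failure. Next we run 50 and 75 µM at roughly 2, 6, 12 and 24 hours, adding Hoechst, propidium iodide and a caspase-3/7 probe without washing, with and without a pan-caspase inhibitor, and checking for precipitate in brightfield. Early propidium entry without caspase activity, unaffected by the inhibitor, would confirm necrosis, while caspase activity followed by leakage would mean accelerated apoptosis. We should rank the conjugates on apoptosis at the lower doses, giving no extra credit for lysis at 75 µM.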